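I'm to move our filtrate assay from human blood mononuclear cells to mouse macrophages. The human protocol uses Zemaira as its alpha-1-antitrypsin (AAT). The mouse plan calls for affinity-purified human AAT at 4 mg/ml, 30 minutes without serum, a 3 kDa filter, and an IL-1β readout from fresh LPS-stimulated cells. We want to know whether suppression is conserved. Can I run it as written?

I'd be changing the reagent's origin along with the species. Things sold under one name can differ in ways that the seller never measures, and the biology then gets the credit. Powders sold as the seaweed polymer fucoidan can have a convincing molecular weight while containing none of it. My protein is surely AAT, but if it is an inactive form, I'd wrongly report that mice lack the response.

With human cells, suppression follows AAT's free Cys232 thiol, probably causally. Zemaira has a lot, being purified with a reducing step, while thiol-poor preparations, including Prolastin and affinity-purified material, do little or nothing. ATP-triggered assays rank them the other way, so I can only suspect which form macrophages will favour.

The plan needs a pilot first, which must also establish measurable IL-1β release, because mouse macrophages generally need a second signal after LPS, and adding one such as ATP could itself change which form works. I'll measure free thiols per molecule in both products after buffer exchange, then test both on the same macrophage batch, with human cells alongside. I'll count a negative mouse result only for a lot that works on the human cells.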